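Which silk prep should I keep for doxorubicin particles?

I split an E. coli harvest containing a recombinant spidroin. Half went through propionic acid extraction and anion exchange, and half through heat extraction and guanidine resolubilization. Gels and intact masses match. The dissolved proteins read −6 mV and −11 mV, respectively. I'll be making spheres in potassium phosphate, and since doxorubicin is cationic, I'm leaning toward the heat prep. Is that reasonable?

Best answer: Keep both until you have made spheres, because assembly can reverse that charge ranking. Acid-extracted silk that never sees guanidine can give spheres about twice as negative, holding over half again as much doxorubicin. Extra beta-sheet in the stock may alter packing, which gels and masses would miss, although nonprotein contaminants could also be responsible.

At matched protein concentration, add one volume of each prep to ten of 2 M potassium phosphate, pH 8. Wash the spheres, read their zeta potential in 10 mM NaCl, and look for pores by electron microscopy.

Then leave 1 mg overnight in 1 ml of 25 µg/ml aqueous doxorubicin. Loading is the drop in supernatant concentration times volume, divided by sphere mass. Run net-neutral rhodamine B alongside. If only doxorubicin gains, charge is probably contributing. The evidence for the acid advantage is preliminary, so let this assay decide.

If the acid prep wins, use it as it is. Precipitating it and redissolving it in guanidine thiocyanate gives smaller, smoother spheres, but you would need to recheck charge and loading.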